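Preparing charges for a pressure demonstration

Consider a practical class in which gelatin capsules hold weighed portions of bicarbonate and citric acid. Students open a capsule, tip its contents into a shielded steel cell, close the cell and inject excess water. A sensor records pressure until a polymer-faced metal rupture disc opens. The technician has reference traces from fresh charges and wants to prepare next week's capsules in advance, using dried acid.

The part that bursts here is a water-resistant disc, and the gelatin serves only as packaging. Drying the acid lowers burst pressure in a different arrangement, where a coated capsule admits little water and its wetted gelatin outlet apparently weakens while gas slowly accumulates. In this cell, the injected water drives the reaction, and the disc opens at its rated pressure even if gas arrives somewhat later.

Ordinary dry preparation is therefore correct. Dry the acid to constant mass, then weigh out the same molar amount as in the reference charges. One gram of monohydrate corresponds to about 0.91 g of anhydrous acid. Blend it with the usual quantity of bicarbonate in dry air, fill the capsules, and keep them in sealed foil at room temperature.

Before the class, inspect several charges for caking and run them in the cell. Read the peak directly as the disc's opening pressure. A trace that levels off without a burst calls for the usual checks for leaks, underweight charges or prematurely reacted powder.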